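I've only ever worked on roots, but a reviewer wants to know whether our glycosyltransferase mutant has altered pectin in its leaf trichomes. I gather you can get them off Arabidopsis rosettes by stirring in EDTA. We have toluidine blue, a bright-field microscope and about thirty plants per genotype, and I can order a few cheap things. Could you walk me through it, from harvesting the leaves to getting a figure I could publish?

Yes, EDTA works. Order ruthenium red, which is more selective for pectin than toluidine blue, and 100 µm cell strainers. Practise on spare wild type first.

- Split each genotype into three pools of ten rosettes, about four weeks old, and process the genotypes side by side.
- Stir each pool in about 100 mL PBS with 50 mM EDTA, pH 7.5, at 300 rpm for 30 minutes. Time this exactly, since EDTA can extract some pectin.
- Remove leaves with a tea strainer, catch trichomes on the cell strainer and wash well with water. If yields are poor, vortex the leaves with fine glass beads, treating both genotypes alike.
- Stain in fresh 0.02% aqueous ruthenium red for ten minutes, rinse and mount in water, using cut pipette tips. If you also try toluidine blue, give it an hour, as gently stirred trichomes take it up slowly and can look falsely low in pectin.
- Photograph about 50 trichomes per pool that day, with fixed lighting, exposure and white balance.
- Outline them blind in Fiji and measure green-channel optical density against the background.

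Show representative images with scale bars beside a plot of pool means, and run statistics with pools as your replicates.

Ruthenium red favours de-esterified pectin, so report "altered pectin staining", which could reflect amount or methylesterification. If the reviewer wants more, LM19 and LM20 antibody labelling helps separate those.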